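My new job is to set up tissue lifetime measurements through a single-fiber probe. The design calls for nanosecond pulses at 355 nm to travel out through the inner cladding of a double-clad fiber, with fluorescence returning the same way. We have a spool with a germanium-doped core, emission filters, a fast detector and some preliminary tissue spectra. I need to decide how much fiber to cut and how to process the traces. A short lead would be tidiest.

I should resist cutting it short. The fiber's own fluorescence overlaps tissue spectra, so my filters will pass both. However, most of it originates where the laser enters, making an early flash, while tissue light lags by the round trip, roughly 10 ns per meter. I will cut about 1.6 m, keep the launch out of the core, and calculate lifetimes from the second pulse alone, gating just before its rise. Since this rests on one instrument, I will check that saline reads flat inside my gate and use more fiber otherwise.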